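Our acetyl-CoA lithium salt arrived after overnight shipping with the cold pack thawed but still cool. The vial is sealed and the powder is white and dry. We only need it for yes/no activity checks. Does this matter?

No, it should be fine, so go ahead and use it. Dry acetyl-CoA lithium salt tolerates a night at cool temperatures. Its main enemy is hydrolysis, and a sealed vial of dry powder has had little opportunity for that. Even a few percent loss wouldn't change a yes/no result.

Put it at -20 °C with desiccant, and when you're ready to use it:

1. Let the vial reach room temperature before opening, so moisture doesn't condense on the powder.
2. Dissolve it at about 10 mM in water. Avoid alkaline storage buffers, which speed hydrolysis.
3. Freeze small aliquots at -20 °C, or -80 °C for longer storage, and keep the working one on ice.

Include a no-enzyme blank in your first run, plus a known active enzyme if you have one, so that you can trust any negatives.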